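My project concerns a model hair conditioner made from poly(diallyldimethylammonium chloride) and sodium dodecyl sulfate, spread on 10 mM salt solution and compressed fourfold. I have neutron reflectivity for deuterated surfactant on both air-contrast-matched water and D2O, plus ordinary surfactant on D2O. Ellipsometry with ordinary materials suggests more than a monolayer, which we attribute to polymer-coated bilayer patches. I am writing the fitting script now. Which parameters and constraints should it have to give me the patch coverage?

Give each contrast its own volume fractions for the bilayer and the polymer beneath it, allow them to reach zero, and share the monolayer. The usual single-coverage script assumes that deuteration leaves assembly alone. With buried patches, however, even a coverage approaching one half in two contrasts may go undetected in a third. How far this applies to your polymer, and in which direction, is unknown, so build in the following test.

1. Compute layer scattering length densities as Σφᵢρᵢ, multiplying each component's volume fraction by its scattering length density and accounting for any proton exchange. Compare each with the solvent. Deuterated patches in D2O show up chiefly through their polymer coating.

2. Generate curves for every contrast from zero to beyond your highest plausible coverage. Initialize deuterated surfactant on D2O without the bilayer or its coating, leaving only the monolayer and the polymer bound to it.

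3. Make the chain, headgroup and bound-polymer parameters global, and enforce equimolar chains and headgroups. Make the extended layers' thicknesses global too.

4. Add a switch that ties the extended volume fractions together, and fit both ways. Keep them tied unless separation clearly improves the fit. If one curve misfits, use this switch before letting the global polymer layer compensate.

5. Output Γ = Σφd/(N_A V), where each layer contributes its surfactant fraction φ times its thickness d, N_A is Avogadro's number and V is the surfactant's molecular volume. Check it against the air-contrast-matched data between Q = 0.01 and 0.03 Å⁻¹. A value above the monolayer limit of about 4.2 μmol/m² is evidence of patches in that composition alone.

Label any separate coverages by composition, reporting zero as "no extended structures resolved". A nearly invisible bilayer, wrongly assigned polymer or variation between films could contribute, so repeat the films and extend your ellipsometry to all three compositions.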